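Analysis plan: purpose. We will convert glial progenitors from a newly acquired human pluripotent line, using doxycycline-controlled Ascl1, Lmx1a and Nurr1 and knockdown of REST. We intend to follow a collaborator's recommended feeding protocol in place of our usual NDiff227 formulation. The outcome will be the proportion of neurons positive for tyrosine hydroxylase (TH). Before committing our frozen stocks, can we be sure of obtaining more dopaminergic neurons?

Expectation. For these cells and factors, cocktail-free B27/Neurobasal raises the TH proportion around tenfold or more over NDiff227 with cocktail. We anticipate about a fifth on day 14 and a third on day 21, with more residual dividing cells. The exact yield in our line needs confirming.

Protocol. The gain depends on both the base and cocktail removal, so we will verify that the collaborator's version matches this one. Doxycycline runs at 2 µg/mL from day 1. From day 3, cells receive Neurobasal, vitamin-A-free B27 at 1:50, non-essential amino acids and L-glutamine at 1:100, penicillin-streptomycin at 1:500, 2 µM LM22A4, 2 ng/mL GDNF, 10 ng/mL NT3 and 0.5 mM dibutyryl-cAMP.

Comparison. One transduced batch will supply four arms: our usual medium, and B27/Neurobasal with full cocktail, without CHIR99021, or without any cocktail.

Analysis. On day 14, we will tabulate TH-positive cells, TAU-positive neurons and their ratio per well, because TAU alone would miss the difference. We will not infer midbrain identity from TH. If the cocktail-free arm clearly exceeds our usual medium, we will commit the stocks to it.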